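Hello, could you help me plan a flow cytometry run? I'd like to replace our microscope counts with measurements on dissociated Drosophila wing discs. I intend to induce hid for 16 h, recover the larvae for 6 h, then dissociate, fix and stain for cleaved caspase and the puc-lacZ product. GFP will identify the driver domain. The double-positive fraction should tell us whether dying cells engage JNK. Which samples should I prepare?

Above all, add larvae given 6 h of hid and 6 h of recovery. In intact wing discs, that labels dying and surviving cells, whereas your schedule labels mainly survivors, so an empty double-positive gate could mislead you. Also prepare end-of-pulse samples and identically shifted controls lacking hid. Image a few whole discs per group, since dissociation may lose dying cells. If the schedules yield different labeled populations, collect a time course and report them separately. Otherwise, keep yours and conclude only for those times.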